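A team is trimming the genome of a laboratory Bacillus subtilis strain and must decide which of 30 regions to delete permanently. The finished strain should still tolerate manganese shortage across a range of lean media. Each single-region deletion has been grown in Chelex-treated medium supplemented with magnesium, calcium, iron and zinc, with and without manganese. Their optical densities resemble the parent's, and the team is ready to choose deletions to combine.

**1. Do these growth curves justify the deletions?**

They do not yet, because they show only that each region is dispensable with iron and zinc supplied. Just 1 µM iron can conceal a mutant's difficulty with manganese scarcity. The team could therefore discard a useful gene and discover the loss only when the finished strain meets an iron-poor medium. Such masking is established for just one gene in one species, so they need to check for it directly.

**2. Which measurements should guide the choice?**

They should Chelex-treat RPMI with 1% casamino acids and add only 1 mM MgCl₂ and 100 µM CaCl₂. Strains should grow overnight in this base, then be diluted 1:100 into five conditions: no supplement, 1 µM manganese, 1 µM iron, 1 µM zinc, and all three.

A pilot should include the parent and ideally a known sensitive mutant, as the parent cannot reveal masking alone. If parental growth is barely measurable, they should add the smallest supplement that permits it and confirm that the sensitive mutant still lags.

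For every condition, they should compute R = deletion strain OD / parent OD from blank-corrected readings before the plateau. A region should be retained if R is below one in base and moves toward one with manganese. That holds even when iron also rescues, since those are exactly the regions the first experiment would miss.

**3. What remains before the design is fixed?**

The base lacks several metals, so attributing a defect to manganese requires a separate test. They should check whether it worsens without manganese importers, relative to the importer-deficient parent, or appears with calprotectin but not with a variant unable to bind manganese. Cellular manganese and a starvation reporter can then distinguish uptake from demand, with unchanged content and a stronger signal suggesting greater demand. Other carbon sources and oxidative stress also need testing, because either can change the verdict. Finally, the combined deletion strain should pass the same panel.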